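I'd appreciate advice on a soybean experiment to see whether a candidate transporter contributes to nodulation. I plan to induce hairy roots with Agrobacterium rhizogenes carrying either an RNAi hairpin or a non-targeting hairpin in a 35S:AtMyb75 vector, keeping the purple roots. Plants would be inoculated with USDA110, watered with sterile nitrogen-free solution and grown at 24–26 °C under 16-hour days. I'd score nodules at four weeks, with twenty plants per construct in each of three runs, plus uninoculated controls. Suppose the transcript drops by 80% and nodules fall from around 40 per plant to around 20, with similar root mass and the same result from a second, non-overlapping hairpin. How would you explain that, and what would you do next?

Let's start with what both sets of roots share. AtMyb75 drives anthocyanin production, drawing on the pathway that also supplies the isoflavones soybean uses to induce rhizobial nod genes. We could therefore imagine the marker shifting nodulation. But our controls are purple too, and around 40 nodules per plant shows that they nodulate well. To explain the halving, the marker would have to act very differently between constructs or create a strong dependence on this transporter. Nothing here suggests that, although we would revisit it if the candidate proved to carry flavonoids.

Next, we ask whether the hairpins do something besides silence our gene. The non-targeting hairpin covers general RNAi effects, and similar root mass argues against simply having less root to infect. Two non-overlapping hairpins are unlikely to share an accidental target. The exception is a close homeologue, common in soybean's duplicated genome, so we should measure that transcript too. If it also falls, our conclusion applies to the gene pair until we separate them.

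We would read this as good evidence that the transporter contributes to nodulation, with an 80% knockdown roughly halving nodule number. Most likely, it supplies or moves something needed for infection or early nodule development, though counts alone cannot tell us which. The remaining nodules could reflect residual expression or redundancy. Next, we would count infection threads and primordia over the first two weeks and measure early markers such as NIN and ENOD40 to locate the affected step. Nodule size, histology and acetylene reduction would show whether the nodules that form also work. We would then confirm gene identity with an RNAi-resistant rescue or copy-specific CRISPR, localise expression and protein, and test likely substrates in yeast or oocytes.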